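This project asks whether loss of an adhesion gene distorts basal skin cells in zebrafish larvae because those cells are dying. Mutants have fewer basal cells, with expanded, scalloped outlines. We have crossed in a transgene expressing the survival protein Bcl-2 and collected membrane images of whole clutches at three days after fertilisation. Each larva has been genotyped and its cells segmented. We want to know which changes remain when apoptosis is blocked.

Non-mutant siblings carrying Bcl-2 will be the principal reference, because a survival transgene may alter morphology. In fly intestinal stem cells, DIAP1 alone can increase area, and convolution rises with area across genotypes. Comparison with ordinary siblings could therefore create false persistence. That limited evidence may not transfer to Bcl-2 or fish, so we will check both relationships.

After confirming reduced cell loss, we will compare areas across all four groups. Transgenic mutants must exceed Bcl-2-only siblings for expansion to count as apoptosis-independent. Comparable expansion will be reported as inconclusive.

We will calculate form factor (4π × area/perimeter²), read it with aspect ratio, and obtain its Spearman correlation with area in each group. If sizes differ and shape tracks size, we will restrict analysis to a common interval with similar areas. Mann–Whitney tests on larval medians will compare transgenic mutants with Bcl-2-only siblings for persistence and with plain mutants for rescue.

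We will report cell counts, alternative intervals and unrestricted results. Our conclusions will not cover non-apoptotic death.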